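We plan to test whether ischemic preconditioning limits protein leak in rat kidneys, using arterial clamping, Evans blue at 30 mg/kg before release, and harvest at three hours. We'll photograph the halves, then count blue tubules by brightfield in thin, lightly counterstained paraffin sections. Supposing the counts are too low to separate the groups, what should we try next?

First ask whether your label can be seen in the form in which you examine it. Slicing and solvent treatment can each weaken a colour until plenty looks like none, so low counts might describe only the preparation.

Even a dark blue rat kidney can yield colourless tubules beside blue vessels. That observation is qualitative, and neither thinness nor washout is a proven cause. It persists at 50 mg/kg and without counterstain, so those adjustments could leave you still overlooking real protection.

Recut the blocks and immunostain for albumin, since dye in sections reports blood entry and can miss leak altogether. Start at 1:1000 overnight at 4 °C, with a peroxidase quench and no-primary controls on injured tissue. Score luminal and diffuse cytoplasmic staining by zone, and check that it agrees with the blueness in your photographs.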